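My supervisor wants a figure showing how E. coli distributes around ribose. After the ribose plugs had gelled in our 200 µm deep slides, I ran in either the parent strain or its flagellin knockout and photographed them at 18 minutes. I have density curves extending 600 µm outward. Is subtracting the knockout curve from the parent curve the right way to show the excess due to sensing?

Subtraction would credit sensing with cells that simply swam into vacant space. Knockout density can start near zero at the gel before levelling off, most likely because loading leaves liquid there that non-swimmers barely penetrate in 18 minutes.

Subtract a motile baseline instead: the parent around ribose-free plugs, backed by a swimming Trg-deficient strain around ribose. Match the timing, measure from the agarose boundary in strips of at most 10 µm, and normalize each curve to its far-field density first. To check for the gap, photograph knockouts immediately after loading around plain agarose.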